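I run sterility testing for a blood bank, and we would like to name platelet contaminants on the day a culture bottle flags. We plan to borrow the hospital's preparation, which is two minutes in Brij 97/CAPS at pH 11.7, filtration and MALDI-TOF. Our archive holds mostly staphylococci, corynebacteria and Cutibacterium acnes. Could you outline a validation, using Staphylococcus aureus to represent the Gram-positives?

A filter yields a spectrum only from organisms that stay intact in the buffer, and wall type does not reliably predict which will. S. aureus performs well, yet C. acnes can fail completely and Neisseria meningitidis often fails, reportedly because they lyse and wash through.

Findings vary between laboratories, so seed platelet bottles with each target species, include an Escherichia coli control and confirm that colonies identify. For repeated failures, filter equal buffer-treated and saline-treated portions of a pure suspension. If only the buffer portion fails, change the chemistry. Meanwhile, identify C. acnes from anaerobic subculture of untreated broth.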